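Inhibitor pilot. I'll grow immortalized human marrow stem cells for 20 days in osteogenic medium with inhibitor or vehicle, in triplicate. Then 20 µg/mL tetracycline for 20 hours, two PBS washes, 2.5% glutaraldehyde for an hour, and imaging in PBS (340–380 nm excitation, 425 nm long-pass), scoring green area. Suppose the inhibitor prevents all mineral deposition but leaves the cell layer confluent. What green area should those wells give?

The detail that stands out is the glutaraldehyde. It reacts with protein amines to form fluorescent products that are excited over a broad range, including near-UV, and emit across the blue, green and yellow. An hour at 2.5% is a strong fixation, and the protocol has no quenching step. The 425 nm long-pass filter will transmit this emission along with the yellow-green fluorescence of mineral-bound tetracycline.

Would that background be large enough to matter? After 20 days, a confluent layer and its collagen matrix provide protein across the entire field. The fluorescence is covalently fixed in place, so PBS will not wash it out. Vehicle wells share it, but that does not make it cancel in an area score, where a pixel above threshold counts the same whether its light comes from mineral or fixed cells. Dense mineral may well be brighter, so a carefully set threshold could separate the two, but nothing in this plan establishes where that threshold belongs.

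I therefore should not expect zero green area, even with complete inhibition. Those wells should show a diffuse glow from the cell layer, and a permissive threshold or automatic exposure could score most of the field as positive. The exact percentage depends on the imaging settings and cannot be predicted. A fully effective inhibitor could look partly effective or even inactive.

I'll image the wells live after the PBS washes, or fix briefly in fresh 4% formaldehyde, which produces much less background. I'll include identically processed wells without tetracycline, plus labelled uninduced wells, and use them to set one exposure and threshold for all groups. Alizarin red on parallel wells will check mineral independently. With those changes, complete inhibition should give a green area close to zero.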